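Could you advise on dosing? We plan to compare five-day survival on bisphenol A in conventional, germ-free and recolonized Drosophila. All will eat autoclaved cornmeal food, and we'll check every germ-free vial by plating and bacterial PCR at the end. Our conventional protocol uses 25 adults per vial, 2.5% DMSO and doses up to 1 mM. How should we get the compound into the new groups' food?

Most people would worry first about unnoticed contamination, but your checks on every vial cover that. I'm more interested in your moving an accepted exposure into a system with its living partners removed. Doing so can take away protection that nobody knew was there. In oxygen-poor cultures of intestinal lining, normal amounts of bile can wreck the barrier when bacteria are absent, yet spare it when they are present, and this remains unexplained.

For you, the background exposure is DMSO. Any deaths it caused would be blamed on bisphenol A, and microbes would seem to detoxify the compound.

Germ-free adults can indeed die from 2.5% DMSO that conventional flies tolerate, so don't carry that level over, even with a solvent-free control. Start at 0.25% for all three groups. Your top dose then needs a 400 mM stock, at 250 µL per 100 mL of food, fully dissolved before filter sterilization. Pilot the vehicle on your diet for five days. Since recolonization doesn't guarantee tolerance, run vehicle and solvent-free controls in every group, and reduce the DMSO further if they diverge.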